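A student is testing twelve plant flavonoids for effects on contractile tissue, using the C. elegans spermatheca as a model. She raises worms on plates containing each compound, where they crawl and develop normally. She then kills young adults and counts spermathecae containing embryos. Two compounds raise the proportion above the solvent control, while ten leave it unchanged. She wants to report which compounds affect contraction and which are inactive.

Question 1. Which conclusions do her counts support?

Provided a positive control such as plc-1 RNAi gives nearly 100% occupancy, she can advance the two compounds, along with any that produce embryo fragments. She cannot yet call the others inactive. An animal can show normal occupancy after moving freely yet fail most transits when immobilized, possibly because body wall contractions help expel embryos. A larger count would carry the same limitation. The evidence is slim and comes from gene knockdown, so she must check directly whether it applies to her compounds.

Question 2. What should she do with the other ten?

She should film them, starting with chemical relatives of the hits if time is short. She mounts live young adults on 5% agarose pads with 0.05 µm polystyrene beads and records one of the first three ovulations, ideally the first. DIC at one frame per second, until exit or for 30 minutes, should suffice. Solvent controls must almost always complete transit, or the mounting needs fixing.

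She classifies each transit as successful, trapped behind a closed valve, returned to the gonad arm, or retained with the valve open. She times entry (start of entry to distal neck closure), dwell (neck closure to valve opening, which can be negative), and exit (valve opening to closure behind the embryo). Unfinished transits stay in the data as failures.

Question 3. When may she set a compound aside?

She first chooses the smallest failure rate, p, worth detecting. The chance of seeing no failures in n animals is (1 − p)^n, so for p = 0.3 it is about 17% with five animals and 3% with ten. Any abnormality calls for ten or more. She compares failures with identically mounted controls by Fisher's exact test, compares timings, and reports both assays. Only compounds normal in both are set aside, and only at the exposure tested. Unfilmed compounds remain unresolved. Those failing only on film cause a defect under immobilization, which could also reflect sensitivity to mounting.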